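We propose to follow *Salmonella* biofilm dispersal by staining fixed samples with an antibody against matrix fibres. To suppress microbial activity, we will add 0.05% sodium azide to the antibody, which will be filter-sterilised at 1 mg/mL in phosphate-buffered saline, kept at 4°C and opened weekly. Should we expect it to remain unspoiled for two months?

**Review.** Whenever a small dose is said to suppress activity, I ask what remains. Even a fully repressed T7 promoter, for example, goes on expressing its gene. Such a remainder matters when there is enough active material, or a sensitive enough response, to magnify it. An established *Salmonella* biofilm in dilute broth may stay responsive at preservative doses, and needs roughly 6% azide for two hours to silence it.

Here, though, azide need only discourage stray contaminants from multiplying in cold, filtered buffer. That is its standard use, and 0.05% is a standard amount. Expect the stock to keep, and proceed at the proposed concentration.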